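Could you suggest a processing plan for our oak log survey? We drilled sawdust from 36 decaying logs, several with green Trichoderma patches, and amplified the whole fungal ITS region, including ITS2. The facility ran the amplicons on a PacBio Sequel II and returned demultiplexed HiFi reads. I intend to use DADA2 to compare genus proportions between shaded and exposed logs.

Keep each read at its full length between the primers, because ITS length varies and a fixed cutoff would bias the genus proportions. The usual DADA2 long-read workflow suits these data.

Trichoderma can go missing from paired-end Illumina ITS2 data when quality collapses partway along its reads, making them fail filtering or merging. That calls for sliding-window trimming before filtering. Your HiFi reads, however, are each a consensus of repeated passes over a whole molecule. They have no tails degraded by successive sequencing cycles and no mates to merge, so window trimming would only cut complete sequences short.

1. Remove primers and orient the reads with removePrimers.
2. Run filterAndTrim with truncLen=0, maxN=0, maxEE=2 and length limits broad enough for your expected fungi.
3. Learn errors with PacBioErrfun, denoise and remove chimeras.
4. Check each sample's read retention, then assign taxonomy against UNITE.
5. Divide genus counts by sample totals and compare shaded with exposed sites, treating each log as one replicate.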